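You could easily take the growth of X-33 yeast in unsupplemented defined medium for the best its species can do. It is sold as wild type, after all. Yet it carries a weak enzyme for making histidine, and that slows it down.

You could also blame a glial transgene when fly pupae fail to dismantle their nerve-muscle junctions. Yet the repo-GAL4 stock used to express it can stall dismantling unaided, for unknown reasons. Both times, a trusted stock supplies part of the result.

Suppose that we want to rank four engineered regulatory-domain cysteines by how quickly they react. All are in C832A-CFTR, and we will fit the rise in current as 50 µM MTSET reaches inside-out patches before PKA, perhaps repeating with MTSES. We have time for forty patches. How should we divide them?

Ten each assumes that the common construct is silent, and replication never removes an inherited contribution. C832A stands where the yeast and the driver stood. Like the driver, it may add a signal, giving us precise rates for the wrong reaction.

MTSET can lift this parent's current two- to threefold, phosphorylated or not, probably through its other cysteines. Even a tripling that survives washing needn't involve our site. Allot nothing to MTSES, since 50 µM can inhibit the parent deeply and irreversibly.

Experience differs across labs, so give the first eight patches to C832A, then eight to each mutant. Interpret rates only where the rise significantly exceeds the parent's, as with sites that climb twelvefold or more.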